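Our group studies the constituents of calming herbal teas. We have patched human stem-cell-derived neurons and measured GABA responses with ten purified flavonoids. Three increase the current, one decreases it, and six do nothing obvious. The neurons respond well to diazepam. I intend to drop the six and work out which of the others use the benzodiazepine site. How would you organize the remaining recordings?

Keep the six, and give each a complete curve with the benzodiazepine site blocked. An unchanged current can mean no binding, silent binding, or enhancement at that site balanced by inhibition somewhere else. Following up only the hits would miss the last possibility.

Begin by finding the neurons' GABA EC10 and checking that 3 µM flumazenil removes their diazepam response. Then test the six flat compounds and the inhibitor at about 1–3000 nM, both with and without flumazenil. Pre-apply the drugs, and take a new coverslip when a compound washes out poorly. For the three enhancers, flumazenil tests near EC50 and EC80 suffice unless activity survives, in which case run full curves.

Next, compute two ratios per concentration:

A = I(GABA + flavonoid) / I(GABA)

B = I(GABA + flumazenil + flavonoid) / I(GABA + flumazenil)

Adjust each for rundown using vehicle recordings on the same schedule. Gather four or more independent experiments, and require a concentration-dependent decline with a plateau confidence interval excluding 1 before claiming inhibition.

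The crucial pattern is a level A with a falling B. Describe it as inhibition unmasked by flumazenil, consistent with opposing actions despite no net effect alone. When both remain level, report no detectable modulation under your conditions and use diazepam competition to look for silent binding. Similar declines in both indicate inhibition independent of the classical site. A rise confined to A assigns potentiation to that site. If both rise, add more flumazenil, which should suppress the response if the flavonoid was simply outcompeting it.

The limited evidence for masking concerns 4′-chloro compounds at α1β2γ2 receptors, so your flavonoids may well stay flat. Verify any apparent cancellation in receptors lacking a working benzodiazepine site, where inhibition should need no flumazenil. These recordings cannot establish what drinking the tea does.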